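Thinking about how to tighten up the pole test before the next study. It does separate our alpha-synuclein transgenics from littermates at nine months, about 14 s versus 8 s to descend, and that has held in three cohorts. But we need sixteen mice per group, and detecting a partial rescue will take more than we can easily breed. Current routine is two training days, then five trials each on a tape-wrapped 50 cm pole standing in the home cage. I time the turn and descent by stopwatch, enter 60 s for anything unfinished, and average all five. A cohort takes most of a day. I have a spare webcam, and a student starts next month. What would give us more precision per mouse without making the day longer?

I'd change the scoring first, because averaging in 60 s for unfinished trials is probably your largest avoidable source of noise. A mouse with four 8 s descents and one failure averages 18.4 s, a shift bigger than your whole genotype effect. Take the median of the five trials, ranking failures as slowest, and report the number of failures separately.

You can test this now on your three cohorts. Compare the current mean, the median and the best trial by group difference divided by pooled standard deviation, then fix the choice before the new study. The best trial resists hesitation well but can hide a deficit that shows up as inconsistency. Sample size scales with variance, so cutting the standard deviation by 20% saves about a third of the mice if the difference holds.

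Next, mount the webcam side on, with start and finish marks in view, and have the student score coded videos. Record turn time, descent time and pauses separately, with slides and falls as their own categories, since a slide can look like a fast descent. Ordinary 30 frames per second is plenty, and BORIS is free. Score about twenty clips independently to agree on the rules, and keep one handler throughout, at the same time of day and with fresh tape for each cohort.

To save time, rotate through cage mates so that one rests while another runs. Your old data will also show whether three trials separate the groups as well as five. If they do, most of the variation is between mice, and two shorter sessions on different days are a better use of the effort.

For the rescue study, record a pretreatment baseline, balance groups on it and include it as a covariate. Detecting a 50% rescue takes roughly four times as many mice as detecting the full deficit, so if the numbers remain out of reach, pilot the challenging beam, scored as errors per step.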